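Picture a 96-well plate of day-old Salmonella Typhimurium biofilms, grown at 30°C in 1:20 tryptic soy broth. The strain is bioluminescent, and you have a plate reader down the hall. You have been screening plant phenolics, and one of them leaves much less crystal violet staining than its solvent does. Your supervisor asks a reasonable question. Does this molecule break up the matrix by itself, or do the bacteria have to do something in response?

Most of us would stop metabolism with the sodium azide dose we use to preserve buffers, 0.02–0.2%, and add the compound again. For an established biofilm, that can be thirtyfold too little, or worse. The cells still respond, the film comes off, and you wrongly announce a direct attack on the matrix.

Expect to need about 6% (w/v) for two hours. That is 0.60 g made up to 10 mL in your dilute broth. It is enough to kill a person, so weigh it in a fume hood and keep it away from acid.

The evidence for that dose is narrow, so let your own biofilms set it. Replace their spent medium with azide from 0.5 to 10%, leaving some wells azide-free. Read the light every fifteen minutes, overnight if you can. Take the lowest dose and shortest exposure that reach background and stay there for the length of your assay.

Now pretreat fresh biofilms and change the liquid to make four groups: phenolic and solvent, each with and without azide. The azide groups need full strength throughout, because the block is reversible. Incubate for two and four hours, watching a parallel plate to see that it stays dark with phenolic present. Wash out the azide, stain, subtract blanks, and express each phenolic reading as a percentage of its matching solvent reading.

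What should you look for? Azide alone should leave the biomass in place. If dispersal stops in azide and comes back once you remove it, you have evidence that active cells are needed. That return is your key control. Dispersal in dark wells suggests a metabolism-independent action. No dispersal anywhere is inconclusive, so check viability and try the compound on unexposed biofilms.

Finally, light is only a proxy for ATP, and this is a lot of salt. Include viable counts and an equimolar sodium chloride control, which is 5.4% for 6% azide.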